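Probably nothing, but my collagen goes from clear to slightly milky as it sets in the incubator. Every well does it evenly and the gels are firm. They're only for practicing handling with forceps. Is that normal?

Yes, that's normal. As collagen warms at neutral pH, it assembles into fibrils large enough to scatter light, so an even, slightly milky look in a firm gel means it has set properly. You can go ahead and use them.

A few things make forceps practice easier:

- Cover the gels with PBS once they have set, so they don't dry out and stick.
- Run a fine spatula or pipette tip around the edge of each well, then swirl gently to float the gel free.
- Use blunt, flat forceps and support the gel from below with a spatula, since pinching squeezes out water and tears it.

Any spares will keep for about a week of practice under sterile PBS in a sealed plate in the fridge.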